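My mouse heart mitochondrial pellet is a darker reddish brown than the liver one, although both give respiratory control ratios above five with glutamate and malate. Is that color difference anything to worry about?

No, that is how they should look. Heart mitochondria have more densely packed cristae and considerably more cytochromes per milligram of protein, so they form a deeper reddish brown pellet, while liver mitochondria are usually tan or lighter brown. Respiratory control ratios above five with glutamate and malate show that both preparations are well coupled.

The layers within a pellet tell you more than its overall shade:

- A bright red spot at the bottom is red blood cells. Leave it behind when resuspending, and rinse the minced tissue more thoroughly next time.
- A pale, fluffy top layer is mostly broken mitochondria and other membranes, which you can swirl off with a little buffer.
- A final supernatant that is still pink contains hemoglobin or myoglobin, and one more wash will keep it from inflating your protein reading.

If you see none of these, keep the protocol as it is. Expect heart to respire faster per milligram, so load about half as much to avoid running out of oxygen. In a Clark chamber, 0.25 mg/mL for heart and 0.5 to 1 mg/mL for liver are reasonable starting points. Keep both stocks concentrated on ice and aim to use them within about four hours.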